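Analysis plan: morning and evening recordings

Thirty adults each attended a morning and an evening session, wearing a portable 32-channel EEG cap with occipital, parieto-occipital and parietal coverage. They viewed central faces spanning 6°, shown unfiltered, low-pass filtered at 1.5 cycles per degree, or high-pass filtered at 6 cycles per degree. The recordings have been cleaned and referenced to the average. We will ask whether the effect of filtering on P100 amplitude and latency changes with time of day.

**Electrodes.** We will measure every condition at PO7 and PO8. At the conventional sites, O1, Oz and O2, small high-pass faces at fixation can evoke a negative peak during the P100 period, probably through overlap with an early negativity driven by fine detail. Omitting Oz alone would therefore be insufficient. A broad cluster could mix opposite signs in one condition, shrinking its P100 and exaggerating the filter effect. A peak finder could also return a boundary value or a later rebound.

**Polarity check.** Before extraction, we will plot the six filter-by-session grand averages separately at all five electrodes, alongside scalp maps around 100 ms. We will not rely on a combined waveform, in which two positive responses can outweigh a negative one. A site qualifies only if it has a positive-going peak in all six averages. Polarity and shape will decide this, regardless of effect size. The reversal is not reported consistently and the resulting bias has not been quantified, so these plots will establish whether it affects our recordings.

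**Window.** One search interval will serve all conditions. We will begin with 60 to 140 ms and extend it until every peak has room on both sides, since the high-pass peak can fall near 140 ms. Its timing and size relative to the others vary between laboratories, so we specify no order for either.

**Extraction.** For each participant, session, filter and electrode, we will save the amplitude and latency of the highest local maximum in the averaged waveform.

**Review.** Each pick must precede the N170, the negative peak at P7 and P8 between 130 and 200 ms. Absent peaks will be flagged and examined for reversed polarity. If picks gather at a boundary, we will widen the interval and remeasure everything.

**Statistics.** Amplitude and latency will enter separate repeated-measures ANOVAs with spatial frequency, hemisphere and session as factors. The interaction between spatial frequency and session tests our question.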